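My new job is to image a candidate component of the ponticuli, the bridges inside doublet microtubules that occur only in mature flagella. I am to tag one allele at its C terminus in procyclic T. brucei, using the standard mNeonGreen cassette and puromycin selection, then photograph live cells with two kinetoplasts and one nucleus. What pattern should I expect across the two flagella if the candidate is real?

A slowly maturing fluorophore could leave the new flagellum misleadingly dark, but mNeonGreen matures quickly.

What bothers me more is that my prediction comes from the natural structure, whereas my picture will come from a modified component. For a protein to arrive late, something must hold it back. A modification that removes the restraint could let it in early without changing its destination.

The native protein ought to favour the old, anterior flagellum. However, the cassette replaces its 3′ untranslated region (UTR), which may govern its expression, and the tag might disturb contacts that delay its entry. I could see two equally bright flagella and throw out a true component for being early.

In fact, C-terminal tagging disrupts the old-flagellum enrichment of two related ponticulus proteins in T. brucei while preserving their axonemal localisation. The mechanism is untested, and the evidence is too slight to say that mine will follow them. So either pattern is possible, and an even signal would tell me only about the fusion. Normal swimming would be no comfort, since most microtubule inner proteins can be deleted singly without slowing the cell.

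I'll make an N-terminal mNeonGreen line alongside, leaving the native 3′ UTR intact. For each line I'll plot the new-to-old ratio of background-subtracted intensity per unit length against new flagellum length. A late component should give ratios well below one in the N-terminal line. That construct usually replaces the 5′ UTR and has its own risks, so if the lines conflict, I'll let antibody staining of wild-type cells decide.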